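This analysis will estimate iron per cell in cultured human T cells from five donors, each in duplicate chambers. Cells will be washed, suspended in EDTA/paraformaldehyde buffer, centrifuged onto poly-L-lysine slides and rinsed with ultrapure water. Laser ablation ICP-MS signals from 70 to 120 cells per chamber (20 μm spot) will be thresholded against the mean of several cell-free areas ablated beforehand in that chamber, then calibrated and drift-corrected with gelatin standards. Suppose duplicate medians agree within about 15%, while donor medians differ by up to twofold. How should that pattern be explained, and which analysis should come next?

Gelatin calibration was developed largely for tissue sections, and it assumes complete ablation of a thin, protein-rich sample. Dried T cells meet that assumption reasonably well. At roughly 7 to 12 μm across, they also fit within a 20 μm spot, provided isolated cells are selected. Any remaining matrix mismatch should scale all donors similarly.

The method also assumes that signal stands clear of background, which matters because lymphocytes contain little iron. Blanks taken beforehand could miss a later background change, and gelatin drift correction mainly tracks sensitivity. However, each chamber has its own blanks, and about a hundred spots make a short run. To create a twofold difference, the blank error would have to approach the entire signal of a low-iron cell and recur in both of that donor's chambers while sparing other donors. Agreement within 15% makes this unlikely. Discarding subthreshold cells would, if anything, raise the lowest medians and narrow the donor spread.

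Fixation, EDTA and rinsing may remove labile iron, but all samples receive the same treatment. This chiefly limits the absolute values, which represent retained iron, and is unlikely to generate a twofold spread by itself.

The pattern is therefore best explained by real differences in iron per cell among the donors' cultures, well above chamber-level technical variation. The next analysis should be a nested model of log iron, with cells within chambers within donors, to estimate each variance component while treating the five donors as the biological units. Subthreshold cells should be kept as censored values, and a plot of signal against acquisition order can confirm stability from the existing data. Relating donor medians to cell size, activation and subset composition would then help explain the differences, while repeat blood draws would establish whether they are stable donor traits.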